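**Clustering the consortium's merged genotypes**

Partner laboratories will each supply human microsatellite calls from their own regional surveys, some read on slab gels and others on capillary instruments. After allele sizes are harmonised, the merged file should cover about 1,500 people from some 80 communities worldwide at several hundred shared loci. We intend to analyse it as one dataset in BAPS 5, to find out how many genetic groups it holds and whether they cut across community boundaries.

The merged file is a large, worldwide human microsatellite dataset, however small its component surveys are. On such data, clustering individuals with a modest maximum number of clusters, K, misses better partitions and can lose about half the groups. A result below the ceiling gives no assurance.

1. **Lock the merged file and settings.** Use the same people, loci and model throughout, with the default uniform prior. Log marginal likelihoods (logML) from different versions of the file cannot be compared.

2. **Cluster the communities as whole units.** Make ten runs at K = 30, and store the best partition with its logML. Every partition of communities is also a partition of their members, so this cheaply gives a score that individual clustering can reach.

3. **Start individual clustering from the stored partition, where the implementation allows.** Keep K = 30. The search failure depends on the starting partition, and this start delivers the same solution as a default search with a very high ceiling. Do not skip individual clustering, because reassigning people can improve the score and reveal groups that cross community boundaries.

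4. **Otherwise, raise K into the high hundreds.** With 1,500 people, be ready to exceed 750. This also carries the score past the community result, probably because a finer initial division captures small groups. K is only an upper limit, so you are not asking for hundreds of final clusters.

5. **Compare each run's logML with the stored value.** Less negative is better. If K allows as many clusters as the stored partition has and the score is still lower, the search has missed the optimum. Extra clusters emerge before that gap closes, so their appearance is no signal to stop.

6. **Release the result by score.** If the best run falls short, raise K and rerun. If it matches or beats the stored value, send that partition to the partners.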